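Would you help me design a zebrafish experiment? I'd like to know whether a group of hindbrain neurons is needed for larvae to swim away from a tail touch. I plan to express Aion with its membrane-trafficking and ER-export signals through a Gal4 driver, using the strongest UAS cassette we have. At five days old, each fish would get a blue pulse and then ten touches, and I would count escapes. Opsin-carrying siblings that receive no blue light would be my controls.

The usual approach is to express as much opsin as possible and treat unlit carriers as normal, but that assumes the protein does nothing until illuminated. In Drosophila larvae, high expression of this construct impairs nociceptive behaviour before activation, while lower expression is enough for light to inhibit it. The evidence is one behavioural test involving one pair of interneurons, and whether fish are affected is unsettled. Treat your baseline as something to measure. If both your groups were already impaired, comparing them would hide the defect and could understate what these neurons do.

1. Start with a modest cassette. The default in fly larvae is 5×UAS, which is a reasonable first try here, although repeat numbers need not give the same expression across species.
2. Add siblings that carry the driver and lack only Aion. This is the most important change, because they show what an unaffected response looks like.
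3. Raise both groups identically, shield them from activating light, and handle them under dim red light. Sort by fluorescence after testing so that the sorting lamp does not activate the opsin.
4. Give every fish its ten touches before any blue light. Have someone unaware of genotype score the escapes, and compare the groups.
5. Activate the opsin and repeat the touches. The fly starting values are 460 nm at 0.08 mW/cm² for 30 s, which you may need to adjust for fish.
6. Reset with 595 nm light, starting at 7 mW/cm², and test a third time. Allow 30 s of darkness between steps, and put the controls through the same sequence.

A usable line will escape about as often as its Aion-free siblings at step 4. If yours escapes less, lower expression is the first thing to try. Once the baselines match, run the full experiment with that line and report the drop after blue light relative to the siblings.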